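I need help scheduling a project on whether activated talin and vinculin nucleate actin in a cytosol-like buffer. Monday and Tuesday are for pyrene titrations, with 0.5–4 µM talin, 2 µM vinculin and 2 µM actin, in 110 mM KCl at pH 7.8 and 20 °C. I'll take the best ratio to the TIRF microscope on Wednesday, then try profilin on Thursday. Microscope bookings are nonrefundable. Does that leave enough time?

Everything after Tuesday depends on the titration giving a signal, and your buffer resembles cytosol in salt alone. A reaction's rate in its native setting is the net result of helpful and harmful influences. Reproduce only a harmful one and you can get zero from perfectly good material.

In your case KCl works against binding, and the missing help is warmth and lower pH, which probably increase the supply of nuclei that the complex stabilizes. Expect every ratio to look like actin alone. You would lose the booking and perhaps spend another week replacing healthy protein.

At your temperature and pH, nucleation fades out by 75 mM KCl. At 37 °C and pH 7.0 it remains strong in 100 mM, so build the week around those three values.

On Monday, adjust the buffer's pH at 37 °C, confirm the temperature in the cuvette, and pilot actin alone at 1.5–2.5 µM, going lower if the lag is too brief. That afternoon, test the complex at 25 mM KCl, pH 7.8 and 20 °C to establish that it is active. On Tuesday, do the warm titration, normalizing maximum slopes to actin alone in the same conditions. If both days are negative, look into the preparation or its activation. Pay for the microscope once the warm titration is positive, ask for a heated stage, and keep the same conditions for profilin.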